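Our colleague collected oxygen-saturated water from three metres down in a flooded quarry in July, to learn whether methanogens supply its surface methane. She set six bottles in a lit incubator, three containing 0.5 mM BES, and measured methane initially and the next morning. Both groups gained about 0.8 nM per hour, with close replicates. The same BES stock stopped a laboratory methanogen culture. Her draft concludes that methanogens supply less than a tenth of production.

Replace the upper limit with "BES had no detectable net effect", and measure methanogen activity directly before saying more. BES itself can boost methane production in oxygenated lake water, sometimes by more than the entire untreated rate. Thus control rate − BES rate = eM − S, where e is the inhibited fraction of methanogenic production M, and S is net stimulation of other processes. Her culture test shows that the stock works, but says nothing about S. Substantial inhibition could have been cancelled out. This is an inference, but her data cannot exclude it.

The essential addition is an assay of mcrA and methanogen 16S rRNA genes and transcripts at both ends of the incubation, particularly in the controls. Nondetection with adequate sensitivity would support a minor role. Expression together with lower production under BES would show support for some role, though no percentage.

The repeat should cross BES addition with light and darkness, and include a high-light set near 500 µmol photons per square metre per second. Comparable increases from BES and strong light would suggest phototrophs, bearing in mind that light also inhibits oxidation. Sterile filtrate with and without BES is a sensible abiotic check.

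She should sacrifice three bottles per treatment at several first-day time points, track oxygen, and test slopes in both directions. Longer incubations need piecewise regression because production and consumption can alternate.

The RNA can also reveal changes in methylphosphonate cleavage (phnJ), oxidation (pmoA) and pigment synthesis (DPOR and COR), each relative to recA. Increased pigment transcripts would flag effects beyond methanogens without proving a mechanism.

For each treatment, methane concentrations C and carbon isotope values δ give δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial), provided oxidation is negligible. Values below −55‰ can come from stimulated production too.

Finally, she should return on other dates, as no single correction will hold even for this quarry.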